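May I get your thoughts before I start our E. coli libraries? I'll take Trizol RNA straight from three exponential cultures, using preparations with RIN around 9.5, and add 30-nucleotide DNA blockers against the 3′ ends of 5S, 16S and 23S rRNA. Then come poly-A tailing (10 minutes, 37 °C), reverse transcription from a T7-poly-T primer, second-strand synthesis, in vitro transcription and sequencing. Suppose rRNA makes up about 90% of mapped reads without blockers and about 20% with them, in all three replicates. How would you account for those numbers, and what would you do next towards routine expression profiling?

I start from the fact that poly-T priming was developed for eukaryotic messages, whose tails distinguish them from rRNA. E. coli messages mostly lack useful tails, and poly-A polymerase adds them to rRNA too, which explains the 90%. A blocker paired with an rRNA 3′ end makes it a poor substrate, so selection now depends on rRNA having a few defined ends.

That makes me wonder about breakage, since each fragment offers an unblocked end. But a RIN around 9.5 from exponential cultures indicates largely intact rRNA, and damage sufficient to defeat depletion could not leave only 20%. Nicks and precursors probably explain some of that remainder.

I also wonder whether the other 80% is useful, because tRNA can be tailed too. Its structure and modifications hinder capture, so I doubt it dominates, and the read assignments will show that directly.

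I would read the numbers as successful blocking. Non-rRNA reads rise eightfold, and the ratio of rRNA to other reads falls from 9 to 0.25, roughly 36-fold, implying about 97% suppression if other capture is unchanged. Next I would confirm the coding-strand mRNA fraction and check that gene counts agree between blocked and unblocked libraries, then proceed to profiling with the same RNA quality. Extra blockers against residual rRNA hotspots are optional, since even perfect removal would yield only 25% more non-rRNA reads.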